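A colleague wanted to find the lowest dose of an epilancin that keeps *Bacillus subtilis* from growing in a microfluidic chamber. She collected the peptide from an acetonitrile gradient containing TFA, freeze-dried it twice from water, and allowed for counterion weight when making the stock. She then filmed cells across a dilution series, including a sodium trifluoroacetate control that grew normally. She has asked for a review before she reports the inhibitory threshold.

A threshold taken from these films could substantially overstate how much peptide is needed. Trifluoroacetate stays paired with an epilancin's basic residues through repeated drying from water, and it can lower apparent potency whether growth is read by microscope or by turbidity. Her control shows only that the cells tolerate the anion. It does not test the effect on the peptide, and her weight correction removes nothing from the vial.

She should repeat the series with the chloride salt. After setting aside a little of the original powder, she should dissolve the rest in 2 mM HCl at roughly 3 mL per mg, freeze it in liquid nitrogen, and lyophilize it overnight. That cycle must be run three or more times before the solid goes into sterile water. She should then remeasure the concentration and confirm the intact mass.

The size of the effect is not established for her system. She can find it by running both salts in replicate chambers at equal molarity, bearing in mind that a lone twofold shift may be ordinary variation.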